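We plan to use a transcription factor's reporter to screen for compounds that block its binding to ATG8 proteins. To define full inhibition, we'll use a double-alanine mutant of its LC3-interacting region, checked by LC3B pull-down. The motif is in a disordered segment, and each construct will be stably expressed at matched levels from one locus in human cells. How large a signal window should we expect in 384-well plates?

Uneven transfection is the usual worry in such plates, but your matched stable lines remove it. I would look instead at the floor of your scale, which assumes that a loss seen in one test holds everywhere. A subtle mutation can fail in one setting and work in another. Splice-site mutants do this: a protein undetectable in one cell type turns up in a second, possibly because some correct splicing persists.

Your pull-down samples one partner, whereas the reporter may respond to several. The floor could thus sit close to wild type, leaving almost no window and persuading you to drop a workable screen.

Many motifs are fully disabled by two alanines, so I can't predict yours. But such a mutant can lose LC3B while retaining most other ATG8 partners and nearly all its reporter activity. Make a second mutant lacking the core and C-terminal flank, about −1 through +8 from the aromatic residue. Test both against all three LC3s and all three GABARAPs. Set your floor with one that binds every wild-type partner poorly and still binds DNA normally.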